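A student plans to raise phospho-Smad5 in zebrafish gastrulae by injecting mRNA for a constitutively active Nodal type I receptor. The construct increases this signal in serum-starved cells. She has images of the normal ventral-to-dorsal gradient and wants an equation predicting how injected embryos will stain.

Adding the culture response to the normal gradient could get even the direction wrong. The antibody counts phosphorylation from two sources: endogenous BMP receptors contribute B, and the construct contributes D. Both need type II receptors, so excess construct may leave only a fraction f of BMP signaling. Staining becomes fB + D, and the change is D − (1 − f)B.

In starved cells, B is nearly zero, hiding any loss. Ventrally, B is large, so staining can fall. Predict each term separately. Then co-inject shared type II receptor mRNA, also injecting it alone. Recovery supports sequestration, although D might rise too.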